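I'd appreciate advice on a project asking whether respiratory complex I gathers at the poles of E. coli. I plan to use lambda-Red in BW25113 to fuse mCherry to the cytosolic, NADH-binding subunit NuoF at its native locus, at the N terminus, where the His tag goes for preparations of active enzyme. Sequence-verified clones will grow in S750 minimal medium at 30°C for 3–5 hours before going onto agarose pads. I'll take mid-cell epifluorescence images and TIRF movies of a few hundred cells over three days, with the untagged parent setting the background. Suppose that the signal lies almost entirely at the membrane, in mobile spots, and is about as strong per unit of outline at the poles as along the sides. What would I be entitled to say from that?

I notice that this tagging site was established with a short peptide on enzyme destined for purification. That relies on an exposed terminus, and purification discards whatever fails to assemble. Here the tag is about 27 kDa, and every fluorescent molecule counts. Could mCherry prevent assembly? NuoF has no membrane anchor and reaches the membrane through the rest of the complex, so substantial assembly failure or cleavage should give cytoplasmic haze, while aggregation should give static, often polar foci. Almost exclusively membrane-bound, mobile signal argues against both.

Fluorescent protein imaging also relies on folding and oxygen-dependent maturation. A cytoplasm-facing tag in aerobic cells at 30°C meets those needs. Some young molecules will be dark, but they would have to be concentrated at the poles to hide enrichment, which is unlikely when the complexes move around.

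Finally, I consider geometry. TIRF undersamples poles because they curve away from the glass, so the comparison should rest on the mid-cell images. Curvature and blur can bias intensity per unit outline modestly, enough to obscure a slight preference but hardly a severalfold accumulation.

I would be comfortable saying that tagged complex I forms mobile membrane spots with no appreciable polar enrichment under these growth conditions. It is present at the poles at about the same density as along the sides. I would not infer the number of complexes per spot, and calling the fusion fully active would need a membrane deamino-NADH oxidase comparison with the parent.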